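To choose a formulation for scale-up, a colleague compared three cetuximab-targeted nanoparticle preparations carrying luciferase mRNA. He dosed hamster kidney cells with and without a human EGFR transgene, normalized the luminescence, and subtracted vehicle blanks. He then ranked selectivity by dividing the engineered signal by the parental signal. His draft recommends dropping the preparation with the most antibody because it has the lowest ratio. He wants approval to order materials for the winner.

Hold the order, because the denominator may include on-target delivery. Although cetuximab misses mouse EGFR, it may recognize hamster EGFR. A contribution of around 1% of the engineered signal could dominate the parental reading and penalize the preparation best able to use scarce receptors.

Retest each preparation in both lines with vehicle, particles, and particles plus free cetuximab. Add the blocker an hour ahead, keep it present, and titrate from about 80 µg/mL to a plateau. After normalization and blank subtraction, call the unblocked signal U and the blocked signal B. Rank selectivity by engineered U/B, provided B is measurably above blank, and report delivery as U − B. Calculate parental U − B too, since a reproducible positive difference suggests hamster EGFR involvement.

Check that an isotype antibody does not inhibit, that B approaches irrelevant-antibody particles, and whether cetuximab stains parental cells. Evidence for this route is limited, and confirmation needs knockdown or knockout. His ranking stands if blocking leaves parental signals unchanged and both lines have similar nonspecific uptake.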